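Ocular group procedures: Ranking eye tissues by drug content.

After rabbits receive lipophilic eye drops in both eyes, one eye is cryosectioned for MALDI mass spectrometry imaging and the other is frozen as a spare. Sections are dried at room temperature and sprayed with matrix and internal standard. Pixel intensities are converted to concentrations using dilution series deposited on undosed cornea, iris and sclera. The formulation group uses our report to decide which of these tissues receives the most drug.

1. Hold the ranking. Standards applied after sectioning cannot track drug already lost or still bound, and unequal shortfalls can reorder tissues.
2. Dissect, homogenize and assay cornea, iris and sclera from each rabbit's spare eye by LC-MS/MS. This is essential because each tissue needs its own reference.
3. Divide imaging concentration by homogenate concentration for every rabbit and tissue. Each tissue's geometric mean estimates its relative recovery.
4. Divide image values by that recovery before ranking. Include its uncertainty and flag the scaling, so readers can judge the order.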